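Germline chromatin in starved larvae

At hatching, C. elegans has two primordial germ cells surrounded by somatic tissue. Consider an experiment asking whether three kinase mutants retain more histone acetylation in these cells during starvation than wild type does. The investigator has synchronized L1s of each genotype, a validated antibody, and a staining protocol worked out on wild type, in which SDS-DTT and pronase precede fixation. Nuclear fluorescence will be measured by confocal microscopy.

A fair comparison requires equal permeabilization, which equal digestion times do not guarantee. For unknown reasons, some strains with apparently normal cuticles need 7 minutes, others need 15–30, and an occasional one fails at 30. A shared time can leave one genotype closed to antibody while disintegrating another. These figures are informal observations, so the appearance of each sample must decide.

Begin with similar packed pellets of about 5–40 µL. Following 2 minutes in SDS-DTT and five egg buffer washes, digest at room temperature in 100 µL of 15 mg/mL pronase E, with a few passes through a 25-gauge needle each minute. Sample every tube under the microscope at intervals of a few minutes. When fragments and single cells begin to accumulate, immediately add 900 µL of L-15 with fetal bovine serum to that tube. Wash twice and fix.

To control for remaining unevenness, divide each germ nucleus's mean intensity by that of the nearest stained somatic nucleus in the same slice, and average per animal. This ratio assumes that the mutations leave somatic acetylation unchanged.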